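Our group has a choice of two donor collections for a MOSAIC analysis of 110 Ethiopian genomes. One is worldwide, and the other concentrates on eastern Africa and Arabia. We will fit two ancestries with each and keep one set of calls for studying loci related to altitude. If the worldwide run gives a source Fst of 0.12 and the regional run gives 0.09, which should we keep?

Those two values cannot settle it. Source Fst is almost uninformative about expected accuracy across real human MOSAIC fits, and in simulations closer donors improve accuracy with no change in true source divergence.

Work out the following for both runs.

1. Rebuild sources a and b from the segments most probably belonging to each, and estimate their Weir–Cockerham Fst, F, with each donor panel p.

2. Calculate Rst = mean over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]). It grows when panels sit nearer one source than the other, and it is a modest predictor of expected accuracy.

3. Calculate that accuracy as E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G] for haploid ancestry probabilities X at G sites, taking the mean over ancestries.

Favour the run that leads on both, even if it has the smaller Fst. If they disagree, simulate your fitted mixture with its sources left out of the donors, and keep the collection that recovers the true ancestry better.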